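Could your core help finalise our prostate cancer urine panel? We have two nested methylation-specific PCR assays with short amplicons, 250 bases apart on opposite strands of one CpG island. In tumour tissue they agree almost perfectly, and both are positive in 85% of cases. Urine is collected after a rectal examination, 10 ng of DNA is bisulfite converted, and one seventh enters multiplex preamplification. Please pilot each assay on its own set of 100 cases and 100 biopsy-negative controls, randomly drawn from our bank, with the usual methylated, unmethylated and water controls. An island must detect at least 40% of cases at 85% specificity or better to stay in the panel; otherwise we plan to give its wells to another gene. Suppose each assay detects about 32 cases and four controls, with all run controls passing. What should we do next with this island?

With the run controls passing and only four positives among 100 biopsy-negative men, neither failed chemistry nor widespread contamination is a likely explanation. The tissue results also show that the island is methylated in most of these cancers. Sampling error matters somewhat, since 32 of 100 is compatible with roughly 23% to 42%, but two similar results make it unlikely that either assay alone reaches 40%.

Your threshold applies to the island, though, so would the two assays find the same 32 men? In tissue they agree because tumour DNA is plentiful. Ten nanograms of urine DNA holds about 3,000 copies of the locus, and one seventh is about 430, before bisulfite destroys many of them. If tumour contributes a few tenths of a percent, a reaction receives about one usable methylated template, and often none. Nesting cannot recover a molecule that never entered the tube.

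Conversion also leaves the two strands no longer complementary, so each assay reads its own population of molecules. One can receive a template while the other misses, even with identical methylation. Assays that are redundant in tissue may therefore give you two separate chances in urine.

If those chances were independent, calling either positive would detect about 54% of cases. Men who shed plenty of tumour DNA will tend to be positive in both, and men who shed none in neither, so I would expect less. Still, you reach 40% provided no more than 24 of the 32 detections are shared. False positives accumulate too, but even with no overlap they would total about eight, leaving 92% specificity. Because each assay was piloted on different men, your results cannot reveal the overlap.

I think the pair has a good chance of passing, though uneven shedding could prevent it. Keep the wells for now and run both assays on the same 100 cases and 100 controls, specifying beforehand that either positive counts. Then judge the island on that combined result.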